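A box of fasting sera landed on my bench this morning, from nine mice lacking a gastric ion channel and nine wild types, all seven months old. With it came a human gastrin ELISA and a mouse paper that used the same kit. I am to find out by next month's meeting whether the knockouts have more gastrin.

I should first run sera from several known hypergastrinaemic mice against matched normals, as well as spikes and dilutions. Even a published human kit can miss a real mouse elevation, and recovering human peptide would not rule that out. Evidence for this failure is sparse, so the controls will decide. Their ratio of geometric means must show clear separation of roughly the expected size. If it does not, I will send unthawed aliquots for a mouse-validated radioimmunoassay. Until an assay passes, I cannot describe the knockouts as having unchanged gastrin.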